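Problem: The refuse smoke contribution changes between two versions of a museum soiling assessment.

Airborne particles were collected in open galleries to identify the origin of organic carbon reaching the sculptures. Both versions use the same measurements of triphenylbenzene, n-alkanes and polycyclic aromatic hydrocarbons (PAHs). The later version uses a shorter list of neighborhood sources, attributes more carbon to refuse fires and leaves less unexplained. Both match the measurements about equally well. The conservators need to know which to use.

The usual first move is to accept the version that explains more carbon, assuming triphenylbenzene keeps refuse burning honest. That compound is only one weighted constraint in a chemical mass balance, and shared PAHs and alkanes can outweigh it.

Check whether natural gas or LPG was cut from the list. Its PAHs may have passed to refuse burning, which then needs extra carbon of about S_gas × F_gas/F_refuse, where S is source carbon and F is the PAH-to-organic-carbon ratio. Deleting a couple of percent of the carbon can enlarge the refuse estimate by around half without noticeably harming R² or χ².

If gas is burned nearby, restore it to the base run, even without a tracer of its own. Run with and without it, changing nothing else, and compare every source and marker residual. Overpredicted triphenylbenzene points to misassigned carbon. Report the base result and the range.

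Do not apply a fixed correction, since the magnitude is poorly established across sites. The shorter list is acceptable if gas is unused or supplies little of every fitted marker.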